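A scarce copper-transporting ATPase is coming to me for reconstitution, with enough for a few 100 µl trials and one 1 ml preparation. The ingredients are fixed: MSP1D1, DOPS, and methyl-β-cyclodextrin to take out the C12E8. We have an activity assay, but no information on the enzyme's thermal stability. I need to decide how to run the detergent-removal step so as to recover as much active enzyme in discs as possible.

My instinct with anything precious is to keep it cold. But this step builds something, and it does so while a stabiliser is being snatched away. Cooling that protects a finished structure can spoil its construction, if the pieces no longer reach their places before the stabiliser is gone.

That is probably what happens when cyclodextrin binds detergent faster than lipid can redistribute. For empty DOPS discs, the result is lower yield and poorer uniformity. How much it costs with an enzyme aboard is unknown, but I could sacrifice scarce material guarding against heat damage that might never occur.

I can't choose ice just because DOPS stays fluid there, or rely on a longer incubation to make up the difference. My starting point will be brief assembly at 30 °C. One trial gets 5 minutes of prewarming, a single equimolar addition of cyclodextrin with prompt mixing, and 10 minutes of incubation before chilling.

I'll judge its size-exclusion peak at 280 nm, then redissolve the discs with detergent and substrate and compare turnover per enzyme with the original stock. Low activity in intact discs could merely reflect the lipid. If turnover falls, I'll step down to the lowest temperature that gives a sharp peak with activity retained. If it holds, the full preparation gets 15 minutes at 30 °C, followed by a cold spin and column.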